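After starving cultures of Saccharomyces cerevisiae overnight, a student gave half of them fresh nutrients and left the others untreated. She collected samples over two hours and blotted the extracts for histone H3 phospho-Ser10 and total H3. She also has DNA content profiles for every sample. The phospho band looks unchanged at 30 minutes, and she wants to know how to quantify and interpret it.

The usual approach divides the phospho-Ser10 signal by total H3, and its weakness is the assumption that the antibody sees every phosphorylated tail. Many such antibodies are blocked by dimethylated lysine 9. In starved human fibroblasts given EGF, the detectable increase lies on those very tails, so a peptide-validated H3K9me2S10ph antibody is needed alongside the conventional one. Laboratories disagree on how widely that holds, and anyone using mammalian cells should check both marks.

To see whether it matters here, build up the signal.

1. Let N be the amount of H3 loaded, p the fraction phosphorylated at serine 10, and m the fraction of phosphorylated tails carrying K9me2. A fully blocked antibody gives S = aNp(1 − m), where a is a constant.
2. The total H3 antibody gives T = bN, with its own constant b.
3. Dividing removes loading, leaving R = S/T = (a/b)p(1 − m).
4. Comparing conditions removes the constants. The measured fold change equals the true fold change multiplied by (1 − m in fed cells)/(1 − m in starved cells).
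5. These cells are budding yeast, which lacks H3K9 methylation. Thus m is zero in both conditions, and the multiplier is one. A dual-mark antibody would have nothing to detect.

The student can proceed normally. She should confirm with a dilution series that both signals are linear, subtract local background, and calculate R for each lane. She should then divide each R by the mean untreated R at the same time point, and report fold changes with confidence intervals from independent cultures. Because serine 10 is also phosphorylated during mitosis, she should read any later rise alongside her DNA profiles.

If the 30-minute value is near one with a narrow interval, her reading stands: bulk serine-10 phosphorylation has not detectably changed at that time.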